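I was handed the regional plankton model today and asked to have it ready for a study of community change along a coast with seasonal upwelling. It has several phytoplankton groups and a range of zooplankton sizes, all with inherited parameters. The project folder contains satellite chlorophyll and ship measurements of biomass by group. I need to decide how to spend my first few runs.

The usual first move would be to fit chlorophyll and trust upwelling to supply the diatoms. But I could get that fit with a coast full of cyanobacteria. If my grazers all ease off at the same prey level, I am probably protecting the very cells that already win on nutrients. Sliding that level up or down is unlikely to help.

So size dependence comes first. I will set T = a·V^0.27 mmol C/m³, V being grazer volume in µm³, so that little grazers keep eating after big ones quit. For each, I need F, the preference-weighted sum of its prey, and X = max(F − T, 0). I will share out specific ingestion of gmax·X/(X + k)·(1 − exp(−ΛX)), retaining the maximum rate gmax and half-saturation k, with Λ = 1 m³/mmol C.

My runs will use a = 0.012, a = 0.025 and one flat threshold, with nothing else altered. I cannot assume this thinly tested scaling transfers here. The ship data must settle it through cross-shore composition, seasonal succession and zooplankton-to-phytoplankton carbon.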